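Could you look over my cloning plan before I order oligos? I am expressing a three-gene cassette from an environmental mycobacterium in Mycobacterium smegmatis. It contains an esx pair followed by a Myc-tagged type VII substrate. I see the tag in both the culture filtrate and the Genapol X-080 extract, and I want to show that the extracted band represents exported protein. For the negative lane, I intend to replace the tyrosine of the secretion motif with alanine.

Order oligos to delete both esx genes instead. The tyrosine mutant may lose its filtrate band yet keep a full Genapol band, making real export look like background. Removing the pair can eliminate both.

Leave the promoter, the substrate's ribosome-binding site and its entire tagged coding region untouched. Blot cells, filtrate, extract and extracted pellet from both strains, with lysis and surface markers. Accept the deletion if the substrate is clearly made but missing from filtrate and extract. That check matters, because this approach has little testing behind it.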